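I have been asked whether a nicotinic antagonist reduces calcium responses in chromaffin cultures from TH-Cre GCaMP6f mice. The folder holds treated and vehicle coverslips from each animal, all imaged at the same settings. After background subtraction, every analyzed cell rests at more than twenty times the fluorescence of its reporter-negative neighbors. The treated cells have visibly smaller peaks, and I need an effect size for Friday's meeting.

Most people would start by comparing peak F/F0 between treatments, and I see no obstacle. That comparison can mislead when patchy TH-Cre labeling leaves cells barely fluorescent, probably because autofluorescence then makes up much of F0. These cells all exceed twenty times the reporter-negative level, so autofluorescence contributes under about 5% and expression effectively cancels.

I will divide each background-subtracted peak by its prestimulus baseline, average by animal and treatment, and report the paired difference with a confidence interval. Smaller ratios here can be read as smaller calcium responses.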